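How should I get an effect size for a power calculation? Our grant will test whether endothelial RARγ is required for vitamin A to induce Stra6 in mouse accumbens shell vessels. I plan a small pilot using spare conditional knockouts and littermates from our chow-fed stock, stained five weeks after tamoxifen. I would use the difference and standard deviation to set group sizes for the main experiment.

Your pilot would estimate the wrong effect. Deletion on chow gives a moderate drop in these vessels, whereas deletion before vitamin A is supplied eliminates most of the first week's induction. You could budget for too many mice and still leave your question unanswered.

Pilot the induction experiment itself. Withhold all dietary vitamin A from embryonic day 14 onward. Inject both genotypes at four weeks with tamoxifen (2 mg intraperitoneally, daily for three days). At five weeks, split each genotype between continued depletion and 14,000 IU/kg, and harvest a week later. Obtain one value per mouse, such as the percentage of CD31-positive length with strong Stra6 staining.

Your effect is D = (control refed − control depleted) − (knockout refed − knockout depleted).

With four equal groups and a common standard deviation s, 80% power at a two-sided 5% level takes roughly 32 × (s/D)² mice per group. That approximation runs low for small groups, so refine it by simulation using each group's variance. Spend the pilot budget on these four groups and size the grant from them.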